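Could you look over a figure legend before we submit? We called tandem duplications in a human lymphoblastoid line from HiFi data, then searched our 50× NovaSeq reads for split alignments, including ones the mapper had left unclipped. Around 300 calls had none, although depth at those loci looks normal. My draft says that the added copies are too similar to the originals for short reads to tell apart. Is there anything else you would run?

That legend could misexplain about three quarters of your calls. Unsupported duplications commonly have recognizable junctions that hardly any accurate reads cross. Normal depth hides this, since error-laden reads and neighboring copies contribute to it. Here is my plan.

1. Keep calls at least 4 kb apart and build haplotype-specific consensuses with 2 kb flanks. Demand one event of the right size, at least three closely agreeing spanning reads and no leftover variants. A faulty consensus corrupts everything below.
2. Slide a read-length window across each junction. Record the share of positions scoring higher on a reference containing only that duplication than on the unchanged reference.
3. Map the NovaSeq reads onto the consensuses and tally flawless junction crossings. Do likewise for supported duplications.
4. Reserve your explanation for shares below 0.3, noting any that also lack reads. Shares of at least 0.5 with fewer than five flawless crossings suggest poor sequencing. Where both are high, review your aligner and caller settings.

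Put the class fractions in the legend. Avoid naming GC bias, because these tallies cannot even separate dropout, base errors and mismapping.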